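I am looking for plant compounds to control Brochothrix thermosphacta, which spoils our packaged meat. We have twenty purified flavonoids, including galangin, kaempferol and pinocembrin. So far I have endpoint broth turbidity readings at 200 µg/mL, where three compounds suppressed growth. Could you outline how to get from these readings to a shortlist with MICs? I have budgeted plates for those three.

Budget for all twenty, because the first screen may have rejected useful compounds. Against S. aureus, galangin and kaempferol can work at low concentrations and fail at two to four times their MIC, whereas flavanones such as pinocembrin tend to need high ones. That evidence is limited, and laboratories differ, so your plates must establish what happens in Brochothrix.

First, give every compound seven twofold dilutions covering 8–512 µg/mL. Match the solvent throughout and include uninoculated compound blanks.

Next, convert each well to percent inhibition with 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Shortlist any compound that reaches about 50% anywhere, however poorly its top doses perform.

Then repeat the shortlisted compounds over 2–512 µg/mL, going lower if the bottom well is inhibited. State the lowest concentration that consistently blocks growth and note any growth above it. Verify such reversals with hourly OD600 measurements for 24 hours, or longer if your assay requires it.

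Until then, mark the seventeen negatives "MIC not determined," giving the dose and time tested.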